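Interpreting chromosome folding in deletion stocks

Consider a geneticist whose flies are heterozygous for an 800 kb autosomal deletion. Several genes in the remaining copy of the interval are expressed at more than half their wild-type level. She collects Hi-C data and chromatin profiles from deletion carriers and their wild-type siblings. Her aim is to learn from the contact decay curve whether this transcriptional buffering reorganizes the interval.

The surviving interval has nothing to pair with, although its flanks still do. This matters because a fly chromosome's partner seems to stiffen it. Whole-chromosome simulations predict that a fibre released from pairing makes proportionally more distant contacts, even when its chromatin states stay constant. A flatter curve therefore need not reflect buffering. Thinning or phasing the sibling reads cannot settle the matter, since those reads came from paired fibres.

For a short interval, this expectation is untested, so the geneticist should model her actual geometry. She first simulates two intact, semiflexible homologs made of state-labelled 10 kb beads, tethered at roughly 100% of active, 75% of Polycomb and 50% of other positions. She then deletes the interval from one chain, keeps the flanking tethers and all remaining labels, and lets the system fold afresh.

Contacts within 160 nm, collected over a few hundred trajectories, give the predicted change in log-log slope. She compares this with the coverage-matched measurements over the same distances. A similar shift that extends into inactive chromatin would be consistent with unpairing alone.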